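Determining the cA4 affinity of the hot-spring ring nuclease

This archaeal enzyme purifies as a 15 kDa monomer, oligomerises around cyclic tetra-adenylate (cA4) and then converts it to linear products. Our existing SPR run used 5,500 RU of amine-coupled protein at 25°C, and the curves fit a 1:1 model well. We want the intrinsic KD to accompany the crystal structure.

1. Repeat the measurement on about six surfaces, halving the coupling concentration from 1 µM. Close neighbours can assemble and cleave cA4, and escaping products mimic dissociation, potentially inflating KD by tens of times.
2. Run an HPLC-verified non-cleavable analogue alongside, because its KD should ignore density if turnover is responsible.
3. Report the native KD once further dilution stops lowering it, and confirm agreement with the analogue. If signal fails first, give an upper bound, since turnover may persist.
4. Never apply a fixed correction, because the evidence covers only one protein.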